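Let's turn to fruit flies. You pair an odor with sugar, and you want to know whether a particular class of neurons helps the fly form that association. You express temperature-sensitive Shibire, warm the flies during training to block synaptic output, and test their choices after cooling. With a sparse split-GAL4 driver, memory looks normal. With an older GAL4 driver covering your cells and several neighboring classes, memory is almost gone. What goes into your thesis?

Don't write that your cells are irrelevant. Their neighbors may stand in for them, or the sparse driver may block them too weakly. Take the older driver and give those cells their output back. Express GAL80, which inhibits GAL4, in just that class, confirm with a reporter that the other classes still express, and repeat the warm training alongside cool and parental controls. Does memory return? Then your cells contribute, probably together with others. You would have missed that by keeping only the driver with the prettiest expression pattern.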